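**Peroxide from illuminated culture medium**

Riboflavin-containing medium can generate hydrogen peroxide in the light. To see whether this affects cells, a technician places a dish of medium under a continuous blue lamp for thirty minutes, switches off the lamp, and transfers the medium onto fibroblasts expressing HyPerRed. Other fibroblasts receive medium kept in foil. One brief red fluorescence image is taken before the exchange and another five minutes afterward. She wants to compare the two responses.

Divide each cell's background-subtracted fluorescence after the exchange by its starting value, and compare the groups directly. Greater brightening with illuminated medium indicates greater sensor oxidation, provided pH and temperature match. Pretreating that medium with catalase tests whether peroxide is responsible.

When prolonged blue light falls on HyPerRed itself, bleaching can hide a peroxide increase, and the signal must be divided by that of an equally illuminated, insensitive C199S control. Here the lamp shone only on the medium, before it reached the cells. The sensor received none of that light, so the simple before-and-after ratio is appropriate.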